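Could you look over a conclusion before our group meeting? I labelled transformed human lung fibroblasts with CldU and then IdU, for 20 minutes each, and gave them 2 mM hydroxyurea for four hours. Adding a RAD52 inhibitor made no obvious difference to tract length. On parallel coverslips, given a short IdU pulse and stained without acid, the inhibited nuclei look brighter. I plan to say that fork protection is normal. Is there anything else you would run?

The brighter nuclei suggest that nascent DNA is becoming single-stranded even though your tracts keep their length. Both observations fit if MRE11 removes one strand of a reversed fork's arm, because the labelled partner still stains from end to end. Digest that partner with S1 nuclease before claiming protection.

Repeat the vehicle and inhibitor treatments with and without 50 µM mirin, include unstalled cultures, and plate everything in pairs. Permeabilise the attached cells, wash, and give one dish of each pair 20 U/mL S1 in its zinc-containing pH 4.6 buffer for 30 minutes at 37°C. Give the other buffer only. Wash, scrape, pellet and spread.

Measure IdU in dual-labelled fibres, comparing digested inhibitor samples with digested vehicle samples. If shortening emerges only with S1 and mirin rescues it, you have support for MRE11-dependent degradation.

S1 also cuts daughter-strand gaps, so check that mirin suppresses your extra nascent staining. Use a neutral comet assay to confirm that breaks have not yet formed. The fibre evidence rests on one line and one inhibitor, so repeat this independently.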